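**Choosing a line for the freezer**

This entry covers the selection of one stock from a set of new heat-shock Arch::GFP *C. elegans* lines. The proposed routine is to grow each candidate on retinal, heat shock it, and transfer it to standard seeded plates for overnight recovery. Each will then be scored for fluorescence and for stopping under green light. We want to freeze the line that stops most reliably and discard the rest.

1. Recover every candidate on bacteria containing 500 µM retinal. Withdrawal within 3 hours of induction abolishes paralysis, so good lines would be discarded. Whether or not depletion of free retinal is responsible, continued feeding prevents the loss.
2. Score at 12–24 hours, because the response develops slowly. Expect about 90% of a good line to stop.
3. Ignore brightness when ranking, because Arch::GFP glows without retinal.
4. Allow plain plates only after that schedule matches continuous feeding, as new lines may differ.
5. Freeze the line that stops most reliably on continuous retinal.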